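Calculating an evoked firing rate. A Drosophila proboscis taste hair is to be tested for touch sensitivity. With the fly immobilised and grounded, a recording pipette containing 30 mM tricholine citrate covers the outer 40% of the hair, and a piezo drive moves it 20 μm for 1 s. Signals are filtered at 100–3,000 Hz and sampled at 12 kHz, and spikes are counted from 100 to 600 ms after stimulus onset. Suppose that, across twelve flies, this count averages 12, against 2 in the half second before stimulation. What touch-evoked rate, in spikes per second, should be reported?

Your counting window runs from 100 to 600 ms, so it lasts half a second, as does the baseline. Twelve spikes therefore correspond to 24 spikes per second during displacement, and two correspond to 4 spikes per second beforehand.

One concern is whether the extra spikes come from taste neurons, since the pipette also bathes the pore. However, 30 mM tricholine citrate suppresses the water cell and is a poor stimulus for the others, and it is present during both windows. Chemical activity would have to rise sixfold just as the piezo moves to explain the result, which is unlikely with the tip continuously covered. Movement artefacts could also resemble spikes, but for a step and hold they cluster at onset and release, both outside your window.

Skipping the first 100 ms does omit any initial burst, and an adapting mechanoreceptor may fire considerably faster then. That makes your figure a mean for the stated window, so it should not be described as the peak rate.

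Report a touch-evoked rate of 20 spikes per second, calculated as (12 − 2)/0.5 s. Describe it as the baseline-subtracted mean from 100 to 600 ms after the onset of a 20 μm displacement, across twelve flies.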